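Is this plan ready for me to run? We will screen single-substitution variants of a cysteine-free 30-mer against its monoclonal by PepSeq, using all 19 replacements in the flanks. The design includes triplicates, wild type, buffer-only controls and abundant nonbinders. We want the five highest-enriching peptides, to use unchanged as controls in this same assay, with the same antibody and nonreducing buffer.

I am ranking molecules that differ outside their binding site, where changes can affect recovery without revealing anything about contacts. In PepSeq, an introduced cysteine tends to cut enrichment instead of boosting it by dimerisation, though the cause is unproven. Other flanking replacements can send Z well up or down. That would mislead me if I wanted to infer contacts or affinity.

But enrichment under these conditions is exactly what we are selecting for. A cysteine variant that scores poorly here really is a poorer control, and a variant helped by its context really is a better one. The plan can run as written. I'll calculate Z as usual, rank every variant by its triplicate mean with no cysteine correction, and take the top five.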